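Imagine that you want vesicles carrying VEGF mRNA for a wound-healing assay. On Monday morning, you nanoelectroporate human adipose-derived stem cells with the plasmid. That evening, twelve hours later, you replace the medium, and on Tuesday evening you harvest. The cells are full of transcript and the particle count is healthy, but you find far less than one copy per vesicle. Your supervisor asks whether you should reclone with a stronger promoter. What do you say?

A quick verdict of poor loading would blame the construct when your best vesicles may have gone into Monday's waste bottle. We tend to picture packaging and export taking most of a day. Yet after this kind of pulse, vesicle mRNA can peak alongside cellular mRNA, at roughly eight hours. Particle release peaks nearer twelve, when cargo is already falling. Tuesday's strong expression cannot tell you that loading continued.

So before recloning, repeat the poration and save the medium every four hours through hour 32, replacing it each time. Include untreated cells and cells pulsed with buffer. Isolate small vesicles by size exclusion and count them to get N. Treat their RNA with DNase and measure copies, M, against synthetic mRNA, with controls lacking reverse transcriptase.

For each possible stopping time, calculate yield, ΣM, and pooled loading, ΣM/ΣN. Stop once you are mostly adding particles. Zero to sixteen hours is a sensible first guess, but it rests on limited evidence, so let your own VEGF measurements decide.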